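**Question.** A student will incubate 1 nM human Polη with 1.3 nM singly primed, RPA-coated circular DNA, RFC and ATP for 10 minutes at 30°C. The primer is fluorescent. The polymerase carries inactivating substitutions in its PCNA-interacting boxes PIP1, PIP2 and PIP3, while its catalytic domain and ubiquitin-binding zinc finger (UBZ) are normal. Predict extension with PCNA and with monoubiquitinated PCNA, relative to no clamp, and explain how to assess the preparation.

**Model answer.** The added factor has two relationships, one with the enzyme and one with the substrate, and the mutations remove only the first. Wherever this is so, loss of binding need not mean loss of effect. The enzyme meets an altered substrate and may lack the means to cope with it.

RFC still loads the clamp onto the DNA, where it probably makes the primer end harder to reach. Predicting "unchanged with PCNA, partly rescued by ubiquitin" therefore sets both expectations too high and would fail a correct preparation.

Extension will fall below the no-clamp level with both clamps. The ubiquitin result cannot be deduced from the domain map: it is a particular property of Polη that its UBZ gives stimulation only when at least one PIP box remains.

The student should obtain a clear, unsaturated no-clamp signal, measure the fraction of primers extended beyond a fixed length, and divide each clamp value by the no-clamp value. Wild type run alongside should give ratios above one, confirming loading. The mutant passes if its basal activity matches a reference preparation and both ratios are below one.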